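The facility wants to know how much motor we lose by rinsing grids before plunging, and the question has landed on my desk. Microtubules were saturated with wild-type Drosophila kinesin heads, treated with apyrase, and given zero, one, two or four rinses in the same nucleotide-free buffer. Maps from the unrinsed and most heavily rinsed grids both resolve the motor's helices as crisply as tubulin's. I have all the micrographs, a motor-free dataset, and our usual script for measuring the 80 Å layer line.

I'll run the usual script and convert its intensities to occupancy. I would distrust that conversion if the samples might differ in how firmly the heads are held, as can happen across mutants or nucleotides. Heads that shift about their sites dim the line while remaining bound, and I would then need real-space density and a pelleting assay. Here the protein and nucleotide state never change, and the motor is crisp at both ends of the series. The heads that remain are rigid, so a dimmer line means fewer of them.

My steps are these.

1. I'll discard broken or flattened microtubules and tally them for each condition, in case rinsing damages the lattice. Sparse-looking tubes stay in, since removing them would hide the loss I'm measuring.

2. I'll cut the same number of segments, all of one length, from every dataset. Protofilament number, defocus range and ice thickness should match, so that imaging differences don't pass for lost protein.

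3. I'll sum the power spectra for each condition, integrate the 80 Å line in a fixed window, and subtract the neighbouring background.

4. I'll subtract the small motor-free value from each result and call the remainder S. The fraction retained is then approximately √(S_rinsed/S_unrinsed). This is the step I most need to get right, because the signal goes as the square of occupancy. Losing half the intensity means that about seventy percent of the heads are still there.

5. I'll bootstrap over whole micrographs to put an interval on each fraction, and use the variation among unrinsed grids to judge whether a drop is meaningful.

Then I can send the facility a plot of retention against rinse count, marking the most rinses that leave coverage within the unrinsed range.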